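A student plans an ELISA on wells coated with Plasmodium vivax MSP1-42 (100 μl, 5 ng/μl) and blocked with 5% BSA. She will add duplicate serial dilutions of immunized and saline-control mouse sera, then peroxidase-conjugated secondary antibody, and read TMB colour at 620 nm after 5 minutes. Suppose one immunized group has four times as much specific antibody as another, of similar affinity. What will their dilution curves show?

Let's draw absorbance against log serum dilution. Each well is offered 500 ng of antigen, enough for a good coating, and colour tracks bound antibody. With similar affinities, a serum containing four times as much antibody behaves like the weaker serum once we dilute it four times further.

We should ask whether saturation could hide that difference. At the concentrated end it can, because antigen sites fill or the colour reaches its ceiling. To lose the difference altogether, though, we would need every dilution to sit on that plateau, and a broad series avoids this. We might also wonder about timing, but 620 nm suits blue, unstopped TMB, and a few seconds' variation over five minutes is tiny beside a fourfold difference.

So we expect two roughly parallel sigmoid curves with similar upper plateaus, with the stronger group shifted fourfold towards greater dilution. That is two twofold steps, or about 0.6 log units. If the weaker group reaches half-maximal signal at 1:2,000, the stronger should reach it near 1:8,000. Saline controls should remain near background. We compare dilutions giving equal absorbance, since readings at one dilution need not differ fourfold.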